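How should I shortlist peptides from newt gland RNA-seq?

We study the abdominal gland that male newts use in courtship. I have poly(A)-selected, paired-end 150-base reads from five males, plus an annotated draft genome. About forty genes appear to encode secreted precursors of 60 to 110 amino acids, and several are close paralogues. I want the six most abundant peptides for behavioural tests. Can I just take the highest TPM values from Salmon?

Rank on coverage of the coding sequence (CDS), and look at where the reads fall. Your CDSs may be small parts of their transcripts, and some peptide genes have far deeper coverage over a long 3′ untranslated region (UTR). Whole-transcript TPM can then put a scarce peptide in your top six. Normalising by transcript length cannot correct such uneven coverage.

1. Map to the genome with a splice-aware aligner. Check each candidate's CDS boundaries against the reads, since automatic annotation often misses or misdraws small genes.

2. Count from the precursor's start codon to its stop codon only. Default exon counting includes UTRs. Assign multimapping reads fractionally, and group paralogues you cannot distinguish.

3. Calculate depth as aligned bases within the CDS divided by CDS length, counting overlapping mates once. Counting whole fragments would favour tiny CDSs, which many fragments only partly overlap. Avoid rerunning Salmon on isolated CDSs, because yours are close to fragment length.

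4. For each male, calculate CDS-based TPM = 1,000,000 × gene depth ÷ summed depths of all coding genes. Rank by the mean across males.

5. Keep ordinary TPM and the ratio of 3′ UTR depth to CDS depth as diagnostics. No cutoff is established, so compare with transcripts of similar length in the same library. Widespread 3′ excess suggests degradation combined with poly(A) selection. Isolated excess suggests a gene-specific effect, or an annotation or mapping error.

6. Open every leading candidate, and every gene that moves sharply, in a genome browser. Confirm coverage of the mature peptide region. When UTR reads explain the move, use the CDS rank.

With even coverage, the two lists should broadly agree. This is a reasoned correction based on few genes, and it has not been benchmarked. It does not suit 3′-tag libraries or capture translation, processing and stability, so check the secretion by mass spectrometry if you can.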